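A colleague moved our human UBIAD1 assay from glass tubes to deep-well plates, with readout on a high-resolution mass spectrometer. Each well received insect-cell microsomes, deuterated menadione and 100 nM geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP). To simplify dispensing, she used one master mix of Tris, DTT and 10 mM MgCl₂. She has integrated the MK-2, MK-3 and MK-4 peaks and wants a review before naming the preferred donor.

Her ranking holds only for that master mix. Magnesium is a customary supplement for UbiA-family enzymes, but in these microsomes its effect reverses with the donor. MK-4 formation from GGPP is highest with none added, whereas the GPP and FPP reactions increase up to 30 mM. Her buffer therefore favors the shorter donors. The bias arises during incubation, so neither a better detector nor an internal standard can remove it.

She should run another plate as follows.

1. Remove MgCl₂ from the master mix, leaving 100 mM Tris-HCl at pH 8.5 and 1 mM DTT. The DTT is needed for detectable activity.
2. Give each donor its own wells at 0, 0.1, 1, 10 and 30 mM added MgCl₂.
3. Use 100 nM deuterated menadione, 100 nM donor and 5 µg microsomal protein per 1 mL reaction. Include mock-infected microsomes and DTT-free wells, both of which should give little product.
4. Incubate for three hours at 37 °C. Stop with ethanol, add internal standard and extract with hexane, transferring to larger vessels as needed. Quantify by LC-MS/MS.
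5. Calculate the fractional MK-4 loss as 1 − (rate with added Mg²⁺ / rate without), paying particular attention to 1 mM and below. If MK-3 rises while MK-4 falls, general enzyme damage is unlikely.
6. Rank the donors in a shared buffer and again at their individual optima, stating the magnesium concentration each time. In routine plates, supplement only the reactions that benefit.

Activity in the unsupplemented wells would not prove metal independence, since microsomes carry residual Mg²⁺. That claim requires chelation and add-back.

Results differ between labs, so her own curves should settle the recipe. Purified, desalted enzyme at high GGPP can be stimulated by magnesium and prefer neutral pH. If she changes the preparation or greatly raises the donor concentration, she should recheck pH and titrate magnesium from zero again.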